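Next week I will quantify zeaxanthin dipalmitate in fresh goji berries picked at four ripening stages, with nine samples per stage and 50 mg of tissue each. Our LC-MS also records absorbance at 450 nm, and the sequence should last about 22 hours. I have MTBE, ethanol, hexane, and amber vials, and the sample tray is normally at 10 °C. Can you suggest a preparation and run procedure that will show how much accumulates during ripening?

The setting that matters most is tray temperature: use 20 °C. Your usual setting can erase half the diester signal long before the queue ends, distorting the ripening curve. The ester probably crystallizes in the cold, even from mixtures containing MTBE.

Extract at about 80 mg of tissue per mL in 2:1 ethanol:hexane, with 0.1–0.2% butylated hydroxytoluene as your defense against oxidation. Partition with water and hexane, extract again with hexane, and dry the pooled hexane layers under nitrogen. Store them at −20 °C. At run time, dissolve each in 0.3 mL of MTBE, add 0.6 mL of ethanol, and filter. Where the diester dominates, also inject a tenfold dilution to avoid saturating the detector.

Rehearse with your most concentrated ripe extract, sampling hourly from loading until the planned finish, including time for the dilutions. Stability beyond about a day is not established. Regress area on hours and calculate percent drift per hour as 100 × slope / intercept. If absorbance and mass signal sink together, ionization drift is unlikely. Recovery after warming and mixing calls for dilution or a slightly warmer tray.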